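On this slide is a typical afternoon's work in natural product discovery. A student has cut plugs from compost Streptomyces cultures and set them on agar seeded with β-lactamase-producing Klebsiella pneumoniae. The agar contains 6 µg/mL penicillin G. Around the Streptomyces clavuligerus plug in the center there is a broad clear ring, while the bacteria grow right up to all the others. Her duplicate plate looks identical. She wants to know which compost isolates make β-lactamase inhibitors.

Answering "none" could throw away real producers. With so little penicillin around, partly inhibited enzyme can probably still rescue the lawn. Supply ten times as much, and partial inhibition may be enough to halt growth. That central ring shows only that she can detect a strong producer, and her duplicate shares the same blind spot.

Here is what she should do. She grows the isolates on soy agar and samples at seven or eight days, ideally with earlier and later plugs, since activity can come and go.

Next comes the step that matters most. She pours matched plates at zero, six and sixty micrograms per milliliter. That takes 0, 10 and 100 microliters of a 60 mg/mL stock per 100 mL of agar. She checks that sterile plugs do nothing and that the lawn at sixty is confluent. If it is patchy, she titrates to the highest dose giving even growth. A known weak producer, if she has one, goes on too.

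How does she read them? A ring at both six and sixty, with none at zero, marks a candidate. A ring at sixty alone suggests something weaker or scarcer. A ring at zero means an antibiotic, possibly hiding an inhibitor. No ring anywhere is written as "not detected," with the medium, age and doses.

She then extracts her hits with methanol, since ethyl acetate can leave polar compounds behind, and asks whether they block nitrocefin hydrolysis by cell-free Klebsiella extract, compared with solvent alone. To identify clavulanic acid, she needs HPLC of aqueous extracts derivatized with imidazole, because strains making none can still give rings.

Remember that sixty rests on slim evidence and is no proven optimum. She will learn what it adds for her isolates by laying the three plates side by side.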